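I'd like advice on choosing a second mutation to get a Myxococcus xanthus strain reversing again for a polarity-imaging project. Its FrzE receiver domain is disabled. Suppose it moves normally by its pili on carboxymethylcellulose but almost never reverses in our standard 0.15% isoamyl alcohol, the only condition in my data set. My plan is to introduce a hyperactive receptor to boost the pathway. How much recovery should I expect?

Do not expect recovery from that receptor. Your plan treats few reversals as evidence of weak signaling, but the domain you disabled is a brake. This mutant reverses more than wild type under weak drive and stops above roughly half your standard dose. The mutation also sharply reduces reversals when a hyperactive receptor replaces the alcohol, so alcohol toxicity is not the whole explanation.

Before cloning, compare your strain with wild type and a pathway null at zero alcohol and about 0.04, 0.075 and 0.15%. Verify movement, and score direction changes that come with a FrzS-YFP pole switch. Expect your strain to lead wild type at the low end and trail it at the high end. A lower dose may be all your imaging needs.

If you need the high dose, the first mutation to try is deletion of the positive regulator FrzZ, which partly restores reversals there. That fits excess signaling, though the receiver domain might instead be needed to reset the switch. Shelve the receptor construct and run the doses. If the curves cross and you still need 0.15%, delete frzZ and titrate again.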